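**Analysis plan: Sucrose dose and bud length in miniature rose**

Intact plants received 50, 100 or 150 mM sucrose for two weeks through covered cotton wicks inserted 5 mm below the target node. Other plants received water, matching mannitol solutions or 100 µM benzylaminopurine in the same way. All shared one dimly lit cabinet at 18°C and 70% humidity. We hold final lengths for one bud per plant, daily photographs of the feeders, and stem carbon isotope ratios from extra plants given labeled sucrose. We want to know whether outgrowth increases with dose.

Wick delivery becomes doubtful at about 300 mM sugar and above, where crystals can form on protected cotton and feeding through a cut leaf rachis is needed. Our highest concentration is 150 mM, within the working range of up to 200 mM. We will therefore analyze the treatments as assigned.

1. We will look over the feeder photographs as routine quality control, since the exact limit probably depends on sealing and humidity.
2. We will calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000, where R is the ¹³C:¹²C ratio. Enrichment over water-fed plants will indicate delivery to the stem, without establishing import into buds.
3. We will estimate the difference in bud length between each sucrose group and its mannitol control, with confidence intervals and the plant as the replicate.
4. We will fit one trend across the three doses, because all used the same route and wound.
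5. We will use the benzylaminopurine group to judge whether buds were able to grow, and restrict conclusions to this cabinet's light level.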